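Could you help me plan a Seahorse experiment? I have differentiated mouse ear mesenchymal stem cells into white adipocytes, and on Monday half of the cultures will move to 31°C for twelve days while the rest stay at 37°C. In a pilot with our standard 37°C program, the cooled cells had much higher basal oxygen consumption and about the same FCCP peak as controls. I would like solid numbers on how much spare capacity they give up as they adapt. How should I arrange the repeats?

The most useful change is to add a run at 31°C, because your cells may have given up no reserve. Expect cool-adapted mouse adipocytes to have roughly 2.5 times the basal rate of controls at either assay temperature. Their higher FCCP maximum, however, shows at 31°C and can vanish at 37°C. Warming seems to drive them close to their ceiling while also speeding up the controls, so repeating the pilot cannot answer your question.

1. Prepare enough cells to run both groups side by side at 31°C and, on another plate, at 37°C. Include all four conditions in every repeat.
2. Culture cut plate halves in the two incubators and rejoin them for each run. Normalize to DNA, since cell numbers will drift. Replating onto adhesive-coated wells, inverted overnight, gives more even numbers but risks dedifferentiation.
3. Equilibrate each plate without CO2 for about 90 minutes at its assay temperature. Titrate FCCP in each condition, starting from 1 µM.
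4. Subtract each well's rotenone/antimycin-resistant rate from its initial rate to get basal respiration, and from its FCCP peak to get maximal respiration. This background can be higher in adapted cells at 31°C. Spare capacity is maximal minus basal.
5. Compare the groups within each assay temperature, and test the culture-by-assay-temperature interaction for each parameter. Suspect a hidden gain if basal divided by maximal approaches one in the warmed cells.
6. Confirm any gain with the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and blots for respiratory complex subunits.

For now, report the pilot's basal increase, and say that the maxima were similar at 37°C, a condition that can conceal an increase. Leave capacity and reserve open. The evidence for this effect comes from one laboratory, so let your own four conditions tell you its size.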